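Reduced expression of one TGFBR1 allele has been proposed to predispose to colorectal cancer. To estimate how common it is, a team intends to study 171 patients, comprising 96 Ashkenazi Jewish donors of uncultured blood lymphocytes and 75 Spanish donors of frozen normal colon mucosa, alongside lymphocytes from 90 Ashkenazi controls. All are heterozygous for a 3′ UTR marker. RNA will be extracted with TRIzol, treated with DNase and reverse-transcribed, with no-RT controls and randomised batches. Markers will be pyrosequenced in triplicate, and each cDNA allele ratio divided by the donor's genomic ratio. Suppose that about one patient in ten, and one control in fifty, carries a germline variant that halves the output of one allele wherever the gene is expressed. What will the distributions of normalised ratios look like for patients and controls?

Pyrosequencing reports the relative abundance of two marker alleles, and genomic normalisation removes their shared assay bias. Without a regulatory variant, ratios should cluster around 1. Halving one allele gives 0.5 or 2, depending on which marker base accompanies it.

Mixing tissues and populations could shift the patient distribution relative to the controls. However, each allele is compared with its partner in the same cells, so differences in total expression cancel. Mimicking a carrier would require a separate, nearly twofold allele-specific effect in mucosa or in one population, which nothing here suggests. The stipulated variant acts in both tissues. Ancestry could affect its frequency, so the 96 Ashkenazi patients provide the cleanest comparison with controls.

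Residual genomic DNA could hide imbalance, while scarce template could create it through random sampling. DNA would need to supply a substantial share of the signal, which the no-RT controls would reveal. Scarce template would produce erratic results across independent amplifications, rather than a reproducible twofold shift.

Both groups should therefore show a main peak near 1, containing about 154 patients and 88 controls. Roughly 17 patients and about 2 controls should lie near 0.5 or 2, or at −1 and +1 on a log2 scale, although the control count could easily be zero to four. Carriers may fall mostly on one side if the variant is linked to a particular marker allele. The medians will be similar, with the difference appearing as an excess of patient outliers.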